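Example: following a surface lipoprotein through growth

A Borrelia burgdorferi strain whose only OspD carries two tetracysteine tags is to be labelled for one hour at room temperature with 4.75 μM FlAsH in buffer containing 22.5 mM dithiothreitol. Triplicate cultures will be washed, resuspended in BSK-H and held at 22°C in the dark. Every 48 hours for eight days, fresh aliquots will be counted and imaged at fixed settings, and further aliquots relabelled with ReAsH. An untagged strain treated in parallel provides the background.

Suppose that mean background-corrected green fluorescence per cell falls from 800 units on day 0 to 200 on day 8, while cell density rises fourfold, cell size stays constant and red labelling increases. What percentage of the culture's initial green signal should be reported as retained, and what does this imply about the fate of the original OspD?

About 100% of the initial green signal should be reported as retained. This implies that the original OspD stays associated with the cells and is shared among their descendants, with little or no degradation or shedding over eight days.

The culture's total signal is the mean fluorescence per cell multiplied by the number of cells. If there are N cells per millilitre initially, the total is 800 × N on day 0 and 200 × 4N on day 8, so the retained fraction is 800N/800N, or 100%. A fourfold increase represents two doublings, and dilution alone takes the mean from 800 to 400 to 200. Constant cell size and fixed imaging settings make these readings comparable.

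Could dye fading or detachment have caused the decline instead? Either would lower the signal in addition to dilution, which the cell counts establish independently. Losing even a quarter of the dye would leave 150 units per cell, whereas growth already accounts for the whole fall to 200. Appreciable loss could be hidden only by a matching gain in green signal, and free FlAsH was washed away. Good retention also makes chemical sense, because FlAsH binds tetracysteine motifs very tightly, the cultures are kept dark, and each imaging session uses a fresh aliquot.

The increasing red signal completes the picture. OspD made after the green pulse has unoccupied tags that can bind ReAsH, so the growing cells are adding new protein while keeping the old. Within the precision of the counts and imaging, the original OspD is stable at 22°C, and its decline per cell is explained by dilution through growth.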